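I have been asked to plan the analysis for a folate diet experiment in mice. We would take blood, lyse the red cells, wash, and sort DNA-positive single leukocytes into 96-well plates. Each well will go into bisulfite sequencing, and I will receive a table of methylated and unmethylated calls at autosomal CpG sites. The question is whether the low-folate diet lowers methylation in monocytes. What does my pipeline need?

Sorted mouse blood makes me think of haemoglobin transcripts, which can persist in a large minority of wells despite lysis and washing. If I were comparing RNA profiles, I would score globin per well and, if it were common and substantial, test with and without it as a covariate.

But my readout is nuclear DNA methylation. Neither enucleated red cells nor free RNA supply nuclear DNA, so these calls need no globin correction. I will filter on bisulfite conversion and CpG coverage as usual, then compare diets with the mouse as the replicate.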